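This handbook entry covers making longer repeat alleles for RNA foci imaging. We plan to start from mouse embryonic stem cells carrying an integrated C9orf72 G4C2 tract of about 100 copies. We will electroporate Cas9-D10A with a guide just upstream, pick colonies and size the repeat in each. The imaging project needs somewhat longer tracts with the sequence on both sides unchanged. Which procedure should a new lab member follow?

Nickase choice becomes a problem at FXN and TCF4 triplet repeats, where nicks give no detectable gains in these cells and wild-type Cas9 does. This tract is C9orf72, so proceed as planned.

1. Nick upstream with D10A, because it expands this repeat and spares the flanks, whereas cutting leaves small indels in most clones.
2. Size clones beside parental and mock-treated controls before scaling up, because results differ between labs. Expect modest gains and frequent mosaicism.
3. Sequence longer alleles to confirm the gain and intact flanks, then bank those clones.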